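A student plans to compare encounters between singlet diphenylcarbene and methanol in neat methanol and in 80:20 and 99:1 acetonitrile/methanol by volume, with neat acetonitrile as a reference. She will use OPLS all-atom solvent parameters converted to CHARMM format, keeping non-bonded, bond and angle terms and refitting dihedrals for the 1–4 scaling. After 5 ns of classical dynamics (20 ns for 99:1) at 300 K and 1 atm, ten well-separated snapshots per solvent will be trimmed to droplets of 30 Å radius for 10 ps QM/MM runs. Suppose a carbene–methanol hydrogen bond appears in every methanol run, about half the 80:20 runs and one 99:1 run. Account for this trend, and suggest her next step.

Let's follow the methanol from the box to the carbene. Neat methanol is about 25 M, so the mixtures contain about 5 M and 0.25 M. Trimming to a 30 Å radius leaves roughly 1,700, 340 and 17 methanol molecules. Each diffuses only about 4–5 Å in 10 ps, so those we discard could never have arrived, and only those starting near the carbene matter.

With a rough diffusion-limited constant of 10¹⁰ M⁻¹ s⁻¹, we get encounter times of 4, 20 and 400 ps. The chances of an encounter within 10 ps are then about 90%, 40% and 2–3%, with a little extra for methanol already in contact. That is compatible with ten, five and one out of ten.

Could the converted force field instead be hiding methanol in artificial clusters? Mixing is governed mainly by the charges and Lennard-Jones terms, which she retains, and she refits the torsions affected by 1–4 scaling. These small molecules have almost no conformational freedom to distort anyway. Some methanol self-association is real, and it would take gross segregation to rival a hundredfold concentration range. Neither the conversion nor the counts suggest that, and nanoseconds of equilibration allow many local solvent exchanges.

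At the last step, we leave behind every encounter that would occur after 10 ps. A run without a hydrogen bond therefore mostly tells us that methanol has not arrived yet.

The trend reflects methanol availability: it is already adjacent in the neat liquid, often nearby at 80:20, and usually must diffuse in at 99:1. Next she should select snapshots with methanol near the carbene, especially at 99:1, and extend the QM/MM runs with neighbouring methanols in the quantum region. That will show whether the complex persists, forms an ylide or transfers a proton, and whether a second methanol assists. Encounter frequencies should come from the long, unselected classical trajectories.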